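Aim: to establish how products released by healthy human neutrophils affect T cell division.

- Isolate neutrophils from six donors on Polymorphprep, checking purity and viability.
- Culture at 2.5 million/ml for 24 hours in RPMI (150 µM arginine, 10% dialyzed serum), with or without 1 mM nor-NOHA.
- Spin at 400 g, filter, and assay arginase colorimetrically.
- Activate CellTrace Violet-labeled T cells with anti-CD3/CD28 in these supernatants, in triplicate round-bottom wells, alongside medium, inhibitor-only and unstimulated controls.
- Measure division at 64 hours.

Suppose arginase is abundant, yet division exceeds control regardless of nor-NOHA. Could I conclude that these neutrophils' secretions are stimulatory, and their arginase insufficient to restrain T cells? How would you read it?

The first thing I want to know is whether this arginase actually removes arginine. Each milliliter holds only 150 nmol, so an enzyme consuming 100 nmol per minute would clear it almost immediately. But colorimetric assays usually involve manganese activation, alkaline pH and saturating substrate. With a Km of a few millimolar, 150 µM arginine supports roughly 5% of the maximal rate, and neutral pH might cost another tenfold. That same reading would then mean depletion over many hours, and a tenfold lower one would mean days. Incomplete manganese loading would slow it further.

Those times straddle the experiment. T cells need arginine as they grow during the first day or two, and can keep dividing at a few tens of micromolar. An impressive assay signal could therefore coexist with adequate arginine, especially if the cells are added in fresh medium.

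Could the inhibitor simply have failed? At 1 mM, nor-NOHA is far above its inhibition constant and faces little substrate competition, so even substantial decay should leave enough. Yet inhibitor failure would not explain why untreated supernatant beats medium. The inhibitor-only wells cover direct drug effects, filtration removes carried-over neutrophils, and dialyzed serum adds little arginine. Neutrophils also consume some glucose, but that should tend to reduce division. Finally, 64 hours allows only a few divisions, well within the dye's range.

So the enhancement is believable, but which assumption remains untested? Every supernatant is collected at 24 hours. If depletion takes days, a later harvest could behave differently, although my estimates are too loose to predict that. Here I have to rely on what experiments with neutrophil supernatants have found, on a modest evidence base. Stimulation appears within minutes and prevails at one day, but after two to three days of conditioning, arginase has removed enough arginine to suppress division strongly. Enzyme carried into the T cell wells does not catch up in time.

I would conclude only that 24-hour medium stimulates, and would not call the secretions stimulatory in general or the arginase insufficient. I would add 48- and 72-hour harvests, each with and without nor-NOHA throughout, and measure arginine at transfer. I expect the untreated arm to fall below control while the inhibited arm stays above it.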